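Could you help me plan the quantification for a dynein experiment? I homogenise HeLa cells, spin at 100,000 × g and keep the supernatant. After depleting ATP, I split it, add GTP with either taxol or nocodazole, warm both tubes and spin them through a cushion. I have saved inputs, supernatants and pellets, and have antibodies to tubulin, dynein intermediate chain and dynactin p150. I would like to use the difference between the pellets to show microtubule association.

A hasty result would count all the dynein in the taxol pellet as bound, although a little may aggregate or sediment unaided. Your nocodazole tube measures that background, and subtracting it is the right approach.

Such subtraction misleads when living cells are drugged and then extracted on the dish. Nuclei remain in that residue, and nocodazole can raise dynein, dynactin, BICD2 and LIS1, apparently by sending them to the nuclear envelope. Your first spin removed the nuclei before either drug was added, so there is no envelope to recruit them. Proceed as usual.

1. Bring each pellet to the original reaction volume and load equal proportions of input, supernatant and pellet. Loading equal protein would exaggerate the sparse nocodazole pellet.
2. Run a dilution series of the input alongside, so that you can confirm that every band lies within the linear range of detection.
3. Probe for tubulin. It should be plentiful in the taxol pellet and scarce in the nocodazole pellet. If it is not, fix the polymerisation conditions before going further.
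4. Probe for dynein and p150, and check that supernatant plus pellet roughly accounts for the input. A large shortfall points to handling losses or material left in the cushion.
5. For each protein in each tube, calculate the fraction pelleted as P/(P + S), where P and S are the pellet and supernatant signals.
6. Subtract the nocodazole fraction from the taxol fraction. This gives the share that sediments in a microtubule-dependent way.
7. Repeat with independently prepared extracts, and report the paired differences with their spread.

A reproducible excess in the taxol pellet supports microtubule association under your ATP-depleted conditions. The extract contains many possible bridging proteins, so it does not by itself show direct binding.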